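Anyone surveying worms under deer skin would expect the hide to be a fair sample. According to today's reading, it isn't. Skinning takes Onchocerca jakutensis nodules with the hide and leaves most O. flexuosa on the carcass, so even sequencing every collected nodule gives the wrong mix. A preparatory step has already decided which locations count.

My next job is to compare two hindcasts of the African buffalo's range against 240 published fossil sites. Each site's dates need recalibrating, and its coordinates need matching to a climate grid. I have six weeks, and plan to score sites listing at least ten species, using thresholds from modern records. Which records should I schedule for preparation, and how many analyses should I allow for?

My ten-species rule could split the record much as skinning does. Rich sites would come away for study, while poor ones stayed behind, perhaps largely in predicted-unsuitable country. Careful dating of the rich ones wouldn't recover those lost true negatives. The match isn't exact: a nodule on the carcass is solid evidence, whereas absence from a short list is doubtful. I therefore need results both with and without the poor sites.

For one antelope, richness filtering tends to reduce specificity, the true skill statistic and AUC while increasing sensitivity and precision. I can only suspect this for buffalo, but I shouldn't budget on a cleaner subset discriminating better. I'll prepare all 240 sites, then check whether rich absences are more often predicted suitable than poor ones, which would mean falling specificity. I'll allow ten paired analyses, at minima of one through ten, stopping if either class runs short. Each will record counts, prevalence and which model leads, so I can tell whether the comparison holds.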